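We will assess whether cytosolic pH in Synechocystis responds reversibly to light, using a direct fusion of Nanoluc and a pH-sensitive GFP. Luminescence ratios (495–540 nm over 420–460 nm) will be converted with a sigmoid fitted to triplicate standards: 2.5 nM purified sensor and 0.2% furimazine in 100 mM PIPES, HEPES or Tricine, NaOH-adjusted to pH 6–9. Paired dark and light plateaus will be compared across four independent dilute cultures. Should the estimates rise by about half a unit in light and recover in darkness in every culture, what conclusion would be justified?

Suppose we got this result, with excellent standards, and were still wrong. The step our controls cannot see is the transfer of a calibration from simple buffer to cytosol, so let's work back from there.

Could ions be responsible? Illumination can move potassium, sodium, magnesium and calcium, and our standards don't test them independently. To fool us, they would have to change the ratio reversibly by as much as half a pH unit does. But this direct fusion has no cation-sensing domain, and its response comes from protonation of the GFP chromophore. Calcium changes are around micromolar or less, free magnesium changes are roughly millimolar at most, and monovalent shifts should alter ionic strength only modestly. We might get a small change in apparent pKa, but half a unit is implausible.

We should also consider that cell pigments absorb the two bands unequally, while crowding may alter energy transfer. Dilute cultures limit absorption between cells, although some remains within each cell. These effects could offset absolute pH and somewhat rescale the change, but they should be nearly constant between paired plateaus. Furimazine depletion likewise cannot explain the pattern, since it dims both bands and would not reverse in darkness.

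We would therefore be justified in concluding that Synechocystis cytosol becomes reversibly more alkaline in light, by approximately half a unit under these conditions. The direction and reversibility are more secure than the absolute pH values, which rest on the buffer calibration. Attributing the rise specifically to photosynthetic electron transport would take a further test, such as DCMU inhibition.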